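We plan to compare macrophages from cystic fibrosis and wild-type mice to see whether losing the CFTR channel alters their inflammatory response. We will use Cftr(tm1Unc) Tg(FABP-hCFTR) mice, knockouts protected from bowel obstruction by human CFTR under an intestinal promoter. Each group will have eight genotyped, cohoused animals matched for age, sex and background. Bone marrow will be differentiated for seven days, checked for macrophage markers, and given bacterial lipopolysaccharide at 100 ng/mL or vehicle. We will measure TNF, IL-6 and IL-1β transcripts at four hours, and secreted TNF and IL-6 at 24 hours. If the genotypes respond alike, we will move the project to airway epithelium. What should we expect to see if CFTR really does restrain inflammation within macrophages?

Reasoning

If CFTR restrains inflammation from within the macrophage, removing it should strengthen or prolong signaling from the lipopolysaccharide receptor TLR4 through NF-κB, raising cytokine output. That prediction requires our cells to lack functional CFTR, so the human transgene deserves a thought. Every macrophage carries it, and its product works in mice, or it would not protect the bowel. Can we count on an intestinal promoter staying silent in marrow cells? Inserted promoters sometimes act outside their intended tissue, and neither genotyping nor macrophage markers would tell us. Both groups might then contain CFTR, and we could abandon macrophages without ever having tested its loss.

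Nothing in the plan settles whether this happens. It took experimental testing of the line to show that its macrophages do express human CFTR, and that their cytokine responses tend to be close to wild type, sometimes with less TNF. Support for that cytokine pattern is limited, and the transgene is its plausible but unproven cause.

We should thus expect little difference, even if the hypothesis is right. We should switch to knockout donors without the transgene, alongside wild-type littermates, and confirm deficiency in the cultured macrophages by RT-PCR for both species' CFTR. We can be confident that similar responses in the gut-corrected mice would not justify moving to airway epithelium.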